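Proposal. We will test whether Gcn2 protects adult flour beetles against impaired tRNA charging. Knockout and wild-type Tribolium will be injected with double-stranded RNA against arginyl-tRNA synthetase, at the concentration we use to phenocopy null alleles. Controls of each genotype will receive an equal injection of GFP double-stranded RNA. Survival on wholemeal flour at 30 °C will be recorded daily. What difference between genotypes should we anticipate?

Review. Some readers will worry about wounding, but your injected controls account for it.

My concern is that you would be measuring resilience after almost completely removing a necessity of life. A safeguard probably earns its keep when the deficit is partial. Under a catastrophic one, its owners may last no longer than anyone else.

Your dose is chosen to approximate a null, so I suspect that both genotypes will die quickly and together, even if Gcn2 is protective. You would then reject a correct hypothesis. I can't promise this in beetles, but in C. elegans strong RNAi against the same synthetase leaves gcn-2 mutants level with wild type, while milder induction reveals a lifespan deficit of around 10–15%.

To give a difference room to appear, calibrate for incomplete silencing. Inject wild type with tenfold serial dilutions at constant volume, then refine around a dose that shortens survival modestly. A 15–20% reduction is a reasonable target to borrow from worms. Compare the genotypes there and at your original concentration, with matched GFP controls and qRT-PCR to verify similar knockdown. If my suspicion is right, the curves should separate only at the weaker dose.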